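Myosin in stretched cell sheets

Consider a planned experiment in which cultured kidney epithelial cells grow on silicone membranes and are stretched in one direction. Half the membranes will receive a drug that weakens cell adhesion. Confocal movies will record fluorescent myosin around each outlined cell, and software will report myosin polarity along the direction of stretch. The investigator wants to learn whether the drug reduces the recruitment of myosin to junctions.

Polarity measured along a chosen axis combines strength with direction. It equals A·cos(2δ), for amplitude A and misalignment δ, so an equally polarised cell turned through 30° scores half as much.

In the early Drosophila germband, the tissue that elongates the embryo, differing alignment inflates the apparent polarity deficit of twist mutants. That result varies between laboratories and is not established for stretched sheets. If it carries over, a drug that merely disorders cell orientation would appear to block recruitment.

Separate the two quantities in your own images. Omit pixels within 2 pixels of junction meeting points, and computationally unstretch each cell, because shape can bias amplitude. Extract the period-2 Fourier component of perimeter intensity, whose magnitude gives A and whose phase gives orientation. Do this before averaging, since differently oriented cells cancel. Plot A, its rate of change and absolute δ, treating membranes as replicates.

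Report an alignment effect if misalignment differs and the gap narrows in A. If A or its rate differs, test recruitment by measuring density on the myosin-rich junctions.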